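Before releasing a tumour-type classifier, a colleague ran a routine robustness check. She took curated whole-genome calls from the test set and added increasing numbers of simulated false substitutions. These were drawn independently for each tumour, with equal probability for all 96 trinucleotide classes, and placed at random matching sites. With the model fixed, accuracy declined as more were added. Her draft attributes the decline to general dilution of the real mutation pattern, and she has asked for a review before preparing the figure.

The interpretation is sound. It would need more scrutiny if the extra calls came from a real, unfiltered pipeline. There, one error can recur in the same sequence context across samples and cause most of the loss, so its removal should be tested before the damage is called diffuse. In this simulation, the errors were spread equally over the classes and drawn afresh for each tumour. No dominant artefact exists among them, and searching class by class would add nothing useful.

She should finish the figure as usual. For each tumour, express contamination as added calls divided by total calls. Repeat each contamination level with several random seeds, keeping the tumours and model unchanged. Plot mean accuracy and its spread against contamination, with the untouched calls as the baseline, and show the tumour types separately where numbers allow.

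The caption should say that the curve describes tolerance of uniform random errors. It does not establish tolerance of raw pipeline output, so the release instructions should still require full quality filtering.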